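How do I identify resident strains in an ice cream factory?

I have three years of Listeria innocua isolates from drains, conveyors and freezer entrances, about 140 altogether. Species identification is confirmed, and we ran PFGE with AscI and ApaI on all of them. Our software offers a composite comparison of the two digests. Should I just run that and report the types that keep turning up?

That report could omit your longest-standing resident and overstate diversity. Composite comparisons may exclude isolates lacking one profile, and some L. innocua clones are untypeable with ApaI despite clear AscI bands. The whole clone then vanishes, even if it makes up most of your collection.

Start with every acceptable AscI pattern (Dice, UPGMA, 1.5% position tolerance). Redo unsuccessful ApaI digests once from fresh plugs, beside a control that ApaI normally cuts. The XbaI size standard cannot serve that purpose. Provided the control works and AscI cuts the same plug, score a second failure as "ApaI non-typeable" and use that with the AscI pattern as the pulsotype. Check that your software keeps these entries and distinguishes them from untested ones.

Then apply a preset persistence rule, say recurrence over at least six months, and explain any type that qualifies on AscI alone but disappears from your final list. Flag single-enzyme calls and sequence representatives, since shared failure cannot establish identity. Bear in mind that repeated introduction also looks like residence.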